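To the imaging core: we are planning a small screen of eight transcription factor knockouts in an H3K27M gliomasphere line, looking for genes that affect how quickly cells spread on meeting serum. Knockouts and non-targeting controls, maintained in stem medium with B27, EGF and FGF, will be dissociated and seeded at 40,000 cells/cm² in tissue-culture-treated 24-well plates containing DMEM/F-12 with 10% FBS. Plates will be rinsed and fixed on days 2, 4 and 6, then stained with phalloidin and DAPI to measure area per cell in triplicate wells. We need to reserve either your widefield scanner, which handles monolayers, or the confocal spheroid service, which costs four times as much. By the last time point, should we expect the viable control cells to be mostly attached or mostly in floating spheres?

Growth as spheres might suggest that this line cannot attach, but that behavior is observed in serum-free medium, which supplies little adhesive protein. The assay conditions are quite different. Besides promoting differentiation, 10% FBS supplies vitronectin and fibronectin, which adsorb to tissue-culture-treated plastic and effectively coat it. Serum albumin can block adhesion on untreated hydrophobic plastic, but much less so on a treated surface. DMEM/F-12 also provides the calcium and magnesium that integrins need. Glioma sphere cells usually attach and flatten within a day or two under these conditions.

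Carryover of EGF, FGF and B27 could favor sphere growth, but it will be heavily diluted and would not prevent binding to a serum-coated surface. Dissociation can strip adhesion receptors, although these recover within hours to a day. H3K27M restrains differentiation, yet cells need not differentiate fully to attach. Growth factor withdrawal may slow or kill some cells, but the resulting floating debris would not represent viable spheres. Rinsing could make any culture look adherent by removing floaters, which might matter for a poorly adhesive knockout, but gives no reason to expect many floaters among the controls.

Seeding density has more bearing. Close neighbors can aggregate before attaching, though on an adhesive surface small clumps generally settle and spread outward. An overgrown sheet can also peel, but nothing stated suggests growth vigorous enough to detach most of the culture by day 6. The more credible risk concerns the measurement. At 40,000 cells/cm², each cell has an average of 2,500 µm² available, and an assumed two doublings would reduce that to 625 µm², less than a well-spread glial cell often covers. Late measurements could therefore reflect crowding as well as spreading, a problem that confocal imaging would not solve.

The viable controls should be mostly attached on day 6, probably as a monolayer with some denser patches. Confidence is fairly high, with the individual behavior of this line the main uncertainty. Reserve the widefield scanner, and before the screen run a control plate for six days at the planned density and a lower one to confirm that the cells have room to spread.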